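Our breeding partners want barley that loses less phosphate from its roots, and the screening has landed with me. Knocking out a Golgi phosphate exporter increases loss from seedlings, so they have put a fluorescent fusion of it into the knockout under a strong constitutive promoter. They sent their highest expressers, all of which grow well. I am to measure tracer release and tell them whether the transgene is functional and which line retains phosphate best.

First I must get at least two lines expressing this fusion from its native promoter in the knockout, and confirm that their transcript is close to wild type. Those lines will tell me whether it is functional. The partners expect extra exporter to improve retention, but a large excess can lose as much phosphate as having none. The likely cause is a minor pool at the plasma membrane, which good growth does nothing to rule out.

For the assay, wild type, knockout, native-promoter lines and high expressers all go in together. They get about two hours in tracer, a cold wash, and then medium with unlabeled phosphate. My readout is the counts released divided by everything recovered from medium and seedling. A parallel nitrate measurement will show whether any line is simply leaky.

At the microscope, I expect the Golgi to dominate either way. I need to stain the cell outlines, hold the settings constant between low and high expressers, and inspect the edges on purpose.

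To probe the route, I will include brefeldin A at 100 micromolar and a matched solvent treatment. It should suppress the knockout's excess if that leaves by secretion. Export by protein already at the surface ought to resist it better, though this has not been established, and the drug has other trafficking effects.

I also want the strong construct and an empty vector expressed transiently in wild-type leaves. Extra release there would be a gain of function with no mutation to blame. Some Golgi transporters do not do this, so barley needs its own answer.

My report will keep the two questions apart. Normal release at native expression means the transgene works. High, phosphate-specific release with edge fluorescence in the supplied lines would suggest working protein in the wrong membrane, without proving transport there. In that case I will advise against selecting for maximum expression.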